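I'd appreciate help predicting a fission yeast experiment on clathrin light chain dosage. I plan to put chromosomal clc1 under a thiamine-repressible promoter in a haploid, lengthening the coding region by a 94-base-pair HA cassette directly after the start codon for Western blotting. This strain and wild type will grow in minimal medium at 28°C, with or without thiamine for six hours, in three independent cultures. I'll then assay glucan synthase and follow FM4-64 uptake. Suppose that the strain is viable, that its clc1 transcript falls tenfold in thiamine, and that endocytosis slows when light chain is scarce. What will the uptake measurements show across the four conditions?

The path from gene to uptake begins with transcription, which works as intended: thiamine lowers the message tenfold. Translation then starts at the clc1 start codon and passes through the cassette. However, 94 bases make 31 codons with one base left over, so the ribosome enters the clc1 sequence out of frame. The product is at most an HA-bearing peptide with an unrelated tail, ending at a premature stop, and the message may also undergo nonsense-mediated decay.

A downstream start could conceivably rescue some protein, but most ribosomes will use the first one, so substantial rescue is unlikely. An amino-terminal tag might also impair light chain function, but small tags are often tolerated, and here no tagged light chain is made to be impaired.

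Clathrin therefore lacks its light chain with or without thiamine, and repression merely reduces a nonfunctional message. FM4-64 will still label the plasma membrane, but more will remain there at early times, with delayed arrival in endosomes and vacuolar membranes.

Wild type should show normal uptake in both media. The engineered strain, viable as supposed, should show similarly slow uptake in both, behaving as a null with little or no thiamine response. The Western blot should show no full-length HA-tagged light chain, and any glucan synthase defect should likewise be present without thiamine. The cassette should be redesigned to a multiple of three, such as 93 or 96 bases, and its junctions sequenced. Full-length protein and near-normal uptake without thiamine should be confirmed before testing dosage.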